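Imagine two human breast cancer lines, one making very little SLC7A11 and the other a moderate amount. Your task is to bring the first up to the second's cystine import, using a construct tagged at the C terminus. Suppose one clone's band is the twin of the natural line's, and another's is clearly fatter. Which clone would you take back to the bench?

You can't choose yet. Across unmodified lines, more SLC7A11 generally means more uptake, so the twin looks right. Yet a low-expressing human cancer line given this tagged protein can need more of it than a naturally moderate line does to move the same cystine.

So give radiolabelled cystine to both clones, the parent and the natural line, all unstressed. Check that erastin blocks the signal. Divide counts by protein, and compare each clone with the natural line. If the fatter band belongs to the clone with matching uptake, that's the clone you take.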